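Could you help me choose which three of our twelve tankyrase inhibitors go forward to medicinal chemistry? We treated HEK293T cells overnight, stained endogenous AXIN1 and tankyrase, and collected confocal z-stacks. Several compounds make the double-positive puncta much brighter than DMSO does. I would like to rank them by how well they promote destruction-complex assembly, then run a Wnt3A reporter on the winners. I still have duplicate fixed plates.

Most people would start by ranking total punctum intensity, but here that may reward loading of a viral protein aggregate. HEK293T cells carry adenoviral E1B-55k, which gathers AXIN1, APC, DVL2 and tankyrase at endogenous levels, typically into one perinuclear body 1–4 µm across. Tankyrase inhibition brightens both your markers in that body, so it could dominate the ranking.

Reports differ between labs, and a perinuclear spot is not automatically an artifact, so establish what your plates contain.

1. Stain the duplicates for E1B-55k alongside your markers. This matters most. If antibody hosts clash, use direct conjugates. Count the positive bodies in DMSO and treated wells.
2. Set the E1B-55k threshold on a line that lacks it. Segment in three dimensions and fill enclosed holes, or the core inside the E1B-55k shell will escape the mask. Choose a margin from your resolution and registration error. Inspect the overlays, because this rule has not been benchmarked.
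3. Label puncta overlapping the mask as E1B-associated, whatever their size. Set them aside before choosing a threshold for dim foci.
4. For at least 100 cells per condition, report aggregates, other foci and diffuse signal separately. The other foci are only candidate complexes, and real ones may be unresolved.
5. Repeat with two independent E1B-55k siRNAs and a control, confirming depletion by immunoblot at about 72 hours. Mask any residual E1B-55k rods, which can retain tankyrase.
6. Stain γ-tubulin together with E1B-55k. Bodies can overlap the centrosome after tankyrase inhibition, and whether E1B-55k is involved is unsettled, so see whether they survive knockdown.
7. Include knockdown in the reporter assay. It can roughly halve maximal induction even when resting pathway protein levels look unchanged.
8. Retest the compounds in an unrelated line with intact WNT signaling and no E1B-55k, since masking leaves the proteins sequestered.

Advance compounds whose effects hold after knockdown and in that line. Brighter aggregates alone cannot justify the choice, because nobody knows whether they degrade β-catenin.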